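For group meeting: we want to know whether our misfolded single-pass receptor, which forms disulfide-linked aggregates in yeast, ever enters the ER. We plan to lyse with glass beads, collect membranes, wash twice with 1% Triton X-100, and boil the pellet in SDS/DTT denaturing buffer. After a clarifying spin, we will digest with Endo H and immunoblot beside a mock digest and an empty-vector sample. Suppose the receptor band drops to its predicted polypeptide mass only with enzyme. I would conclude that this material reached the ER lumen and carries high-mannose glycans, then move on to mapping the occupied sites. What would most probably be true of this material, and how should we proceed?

The first thing I wonder is whether the band could drop without losing glycans. Yeast proteases can survive rough handling, but you boil the sample, and any survivors would also act in the mock. A protease in the enzyme stock is unlikely to trim the receptor neatly to its predicted mass. Disulfide reduction changes mobility too, but both lanes get the same DTT. A Triton-insoluble pellet can contain wall mannoproteins that cross-react with antibodies, which your empty-vector lane would expose.

Could the glycans be real but acquired outside the ER? Oligosaccharyltransferase works on the lumenal side, so the only plausible route is a reaction after detergent opens the membranes. Your washes dilute and remove both enzyme and lipid-linked donor, and an aggregate is a poor substrate, so conversion of essentially the whole band seems very unlikely. Aggregation could instead hide glycans from Endo H or lose receptor in the clarifying spin, but you reduce and denature first, and neither problem would create a shift.

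That leaves the scope of the claim. The receptor could have returned to the cytosol with its glycans attached, or inserted backwards, but either way part of it reached the lumen. Endo H sensitivity does not establish ER retention in yeast, since Golgi-extended mannose chains are also cleaved, but you are asking only about entry. The result also describes just the material recovered from this pellet, which is how you worded it.

With that result, I would be confident that this material was exposed to the ER lumen and carries high-mannose N-glycans. Go ahead with mapping the occupied sites as planned.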